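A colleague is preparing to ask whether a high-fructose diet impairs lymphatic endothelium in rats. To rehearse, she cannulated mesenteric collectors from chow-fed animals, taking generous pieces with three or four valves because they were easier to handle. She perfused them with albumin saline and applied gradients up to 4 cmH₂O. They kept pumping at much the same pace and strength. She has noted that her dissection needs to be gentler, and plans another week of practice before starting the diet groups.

More practice is unlikely to help, because undamaged rat mesenteric segments of that length seldom respond under those conditions. Their resistance probably holds shear too low for much nitric oxide release. With unresponsive controls, she could easily miss a real dietary defect.

She should switch to two-valve pieces in every group, since the question does not require length. Most healthy ones respond, with frequency falling to roughly half. To check her technique, she can give a long piece 1–10 µM acetylcholine, expecting about 30% slowing. If that works and a short piece responds to flow, inadequate shear is more plausible than damage.

Adding 1 mM L-arginine to the luminal solution would make most long pieces respond, but she would then be comparing enhanced responses. It also often overcomes 100 µM L-NAME. To assess native nitric oxide dependence, she should test unsupplemented two-valve vessels before and after 20–30 minutes of that inhibitor in the bath.

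The supporting evidence is slim, so she should confirm responsive controls on her own rig before starting the diet.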